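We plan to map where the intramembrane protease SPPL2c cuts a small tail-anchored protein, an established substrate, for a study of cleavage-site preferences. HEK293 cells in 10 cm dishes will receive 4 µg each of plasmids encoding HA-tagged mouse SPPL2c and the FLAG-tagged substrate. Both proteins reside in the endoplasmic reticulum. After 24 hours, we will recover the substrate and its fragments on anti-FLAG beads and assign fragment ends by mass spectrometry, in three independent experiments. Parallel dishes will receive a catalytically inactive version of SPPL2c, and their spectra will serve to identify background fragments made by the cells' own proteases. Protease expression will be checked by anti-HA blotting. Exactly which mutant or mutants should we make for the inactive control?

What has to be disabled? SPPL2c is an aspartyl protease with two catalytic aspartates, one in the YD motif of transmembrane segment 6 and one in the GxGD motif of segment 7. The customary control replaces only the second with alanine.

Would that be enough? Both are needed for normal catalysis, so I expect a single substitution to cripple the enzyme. Is there any useful chemistry left for the remaining aspartate to do? The pair forms one catalytic unit that activates water and transfers protons, so neither is a backup for the other. Removing the second would only disable a site that is already disabled.

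What else must this control achieve? Its job is to show which fragments appear when SPPL2c is present but cannot cut. The substrate is established, and the readout is the position of fragment ends, so loss of cleavage is the property I need. Alanine is generally well tolerated in membrane helices, and the planned anti-HA blot will show whether the mutant accumulates comparably to wild type.

I would therefore make one mutant, changing the GxGD aspartate to alanine in the otherwise identical HA-tagged mouse construct. I would locate the residue by its motif and sequence the finished plasmid, then transfect the same 4 µg alongside the substrate. Fragment ends reproducibly enriched with wild type over this control across the three experiments can be assigned as SPPL2c-dependent. I am highly confident that the single substitution is sufficient.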